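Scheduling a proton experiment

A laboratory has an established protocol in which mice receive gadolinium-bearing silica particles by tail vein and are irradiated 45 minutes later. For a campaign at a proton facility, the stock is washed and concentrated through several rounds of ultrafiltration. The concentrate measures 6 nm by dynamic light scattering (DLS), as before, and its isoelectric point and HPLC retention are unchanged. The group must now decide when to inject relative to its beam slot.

The concentrate needs its own schedule. Ultrafiltration can strip out the smallest particles, and renal filtration drops steeply around 6–8 nm. A shift of 1–2 nm can escape all three routine assays and may leave particles circulating hours longer, sensitizing healthy tissue.

First, size stock and concentrate together by Taylor dispersion with ICP-MS detection, fitting summed Gaussians to separate fragments. Capillary radius r, mean elution time t and temporal variance σ² give D = r²t/(24σ²). Diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

Whatever the sizes, give both preparations at treatment dose to tumor-bearing mice. Sample at least three per preparation at 45 minutes, 1, 4 and 24 hours and 7 days. Assay gadolinium in blood, tumor, kidney, liver, spleen and tissues along the beam. **Irradiate when blood and neighboring tissue levels have fallen while tumor content remains high**, adding samples if clearance falls in a gap. Increased liver uptake calls for enzymes and histology.

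Evidence for the size mechanism is limited, so let the measured curves decide.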